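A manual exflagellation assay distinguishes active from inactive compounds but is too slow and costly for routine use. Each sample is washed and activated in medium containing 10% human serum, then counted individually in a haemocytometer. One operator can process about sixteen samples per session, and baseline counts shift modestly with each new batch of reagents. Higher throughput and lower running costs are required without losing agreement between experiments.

The best route is to activate in 96-well plates and count by automated time-lapse imaging, using much less serum.

1. Cut the serum in the wash and activation media to 0.1%, keeping glucose at 2 g/L. Don't simply omit it, as P. falciparum exflagellation can then vary widely between experiments. The amount needed may depend on your strain and serum pool, so confirm equivalence to 10% on three independent cultures. If counts fall, try 2% pooled serum. Substituting 0.5% AlbuMAX II needs the same check. Include 100 µM xanthurenic acid for activation only.
2. Dispense one well-mixed culture into compound plates at 37°C, since cooling triggers activation. Keep your usual culture medium for long incubations, and omit the wash after treatment unless testing reversibility.
3. Activate at room temperature with a multichannel pipette, at a cell density that settles into a monolayer. Stagger columns so that each is imaged at the same interval, about 15 minutes for P. falciparum.
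4. Record 10 to 20 frames per well with a 4x or 10x objective, and detect exflagellation centres by frame differences in Fiji or Icy.
5. Normalise to at least eight vehicle wells per plate and include a reference inhibitor. Aim for a Z′ of about 0.5 or better.

Modest baseline shifts are normal and should largely cancel on normalisation. Buying large lots, freezing aliquots and overlapping old and new batches will reduce them further.

Before switching, compare about ten compounds by both methods, looking for IC50s within twofold to threefold. Without a motorised stage, moving the plate by hand and analysing the videos later still saves considerable time.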